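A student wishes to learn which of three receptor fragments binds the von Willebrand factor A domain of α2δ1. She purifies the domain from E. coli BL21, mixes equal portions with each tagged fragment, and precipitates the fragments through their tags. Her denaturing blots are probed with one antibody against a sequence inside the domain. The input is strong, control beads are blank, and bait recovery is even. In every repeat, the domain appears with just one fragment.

A single antibody can exaggerate selectivity when partners bind differently modified pools of a protein and it recognizes only some of them, as may happen with glycosylated α2δ1 from tissue. This domain was made in BL21, which does not glycosylate it, so every fragment was offered the same unmodified protein. One antibody is sufficient. Measure unsaturated bands, subtract the control bead signal, and divide by recovered bait. The student can report binding to one fragment and no detectable binding to the other two under these conditions.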